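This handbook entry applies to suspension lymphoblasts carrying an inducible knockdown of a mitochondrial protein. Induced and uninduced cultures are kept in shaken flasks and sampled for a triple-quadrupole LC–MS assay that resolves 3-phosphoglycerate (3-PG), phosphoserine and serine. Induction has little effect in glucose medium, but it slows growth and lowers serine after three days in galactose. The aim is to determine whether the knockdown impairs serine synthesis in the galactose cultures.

1. Keep cultures in unlabeled galactose for 72 hours, matching final densities, so the defect is established before labeling.
2. Add concentrated [U-¹³C₆]glucose directly to each flask. The resident nutrients make poor tracers, because glutamine barely labels 3-PG and galactose enters glycolysis slowly. Avoid pelleting and resuspending, which disturbs metabolism. Use the lowest dose that labels 3-PG well in a pilot.
3. Quench samples from at least three flasks per condition at 10 and 30 minutes. Brevity matters because an established block can survive minutes of glucose, whereas prolonged exposure may erase it.
4. Monitor transitions covering M+0 through M+3. Correct for natural abundance and calculate M+3/(M+0 + M+1 + M+2 + M+3).
5. Check 3-PG first. If its labeling is strong and similar, lower product labeling indicates a downstream block. If it differs, divide product fractions by the 3-PG fraction as an approximate correction.
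6. Measure pools in unpulsed flasks, because this approach has limited validation and could miss rapidly reversible defects. The pulse shows how new glucose is routed and cannot give absolute galactose flux.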